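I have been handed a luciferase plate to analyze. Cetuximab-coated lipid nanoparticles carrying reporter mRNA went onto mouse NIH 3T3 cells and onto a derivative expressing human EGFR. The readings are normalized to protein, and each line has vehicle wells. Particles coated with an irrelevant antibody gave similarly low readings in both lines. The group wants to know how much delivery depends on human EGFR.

Can I use the parental cells as background? That goes wrong when the antibody recognizes the host's own receptor, as cetuximab probably does in hamster cells. There I would measure background by blocking each line with free antibody. These cells are mouse, though, and cetuximab does not bind mouse EGFR. The irrelevant-antibody particles also tell me that nonspecific uptake is comparable between the lines. The usual subtraction is right, so I will remove each line's vehicle blank, take engineered minus parental, and report that difference with its uncertainty across replicates.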